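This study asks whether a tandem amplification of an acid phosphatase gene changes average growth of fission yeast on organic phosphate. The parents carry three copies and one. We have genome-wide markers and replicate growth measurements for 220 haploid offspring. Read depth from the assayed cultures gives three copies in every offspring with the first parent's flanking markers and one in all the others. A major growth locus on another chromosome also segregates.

Every offspring has the copy count of the parent that supplied its flanking markers, as measured in the cultures assayed. Markers can conceal a dosage effect when an array changes size during a cross, so that ancestry no longer predicts copies. Here the haplotype classes differ by two copies, exactly as the parents do, and the whole contrast is retained. We will therefore use an ordinary linkage scan.

1. We will remove unreliable markers, check for duplicate samples and distorted segregation, and calculate each offspring's mean growth after accounting for plate effects.

2. We will regress growth on parental allele at each marker. The genome-wide 5% significance threshold will come from 1,000 permutations of the growth values.

3. We will repeat the scan with the known major locus as a covariate, permuting within its genotype classes. At the array, the model is growth = a + b × haplotype + c × major-locus genotype, with each predictor coded zero or one. We will inspect residuals for outliers and unequal variance.

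4. We will report b and its 95% confidence interval whether or not it passes the threshold. It estimates the average difference between offspring inheriting the three-copy region and those inheriting the single-copy region. Power calculations can use the observed class sizes and residual variance, with no allowance for copy loss.

5. We will compare that interval with the smallest growth difference of practical interest, fixed before analysis. An interval excluding differences that large in either direction will support little average effect. An interval containing both zero and a meaningful difference will be reported as inconclusive.

A peak at the array will implicate the inherited region, including any variants linked to the extra copies. Attributing it to the amplification itself will require the usual follow-up, comparing one and three copies in an otherwise identical strain.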